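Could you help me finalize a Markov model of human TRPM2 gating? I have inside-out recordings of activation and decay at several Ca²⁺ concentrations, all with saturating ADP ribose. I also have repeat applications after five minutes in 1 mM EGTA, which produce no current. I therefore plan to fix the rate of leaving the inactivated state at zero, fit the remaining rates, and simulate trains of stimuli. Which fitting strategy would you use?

Test that zero before fitting. Your wash leaves about 1 nM Ca²⁺, which the inactivated channel apparently still binds. Model recovery as k₀ / (1 + [Ca²⁺]/K), with Ca²⁺-free rate k₀ and inactivated-state dissociation constant K. A tiny K can make a reversible step look permanent.

Record recovery at low picomolar Ca²⁺, using 10 mM CDTA without Mg²⁺ or ADP ribose, after an equally long EGTA wash on the same patch. Expect partial recovery. The human evidence is qualitative, so leave K uncertain, and do not assign the CDTA rate to cellular Ca²⁺ levels.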